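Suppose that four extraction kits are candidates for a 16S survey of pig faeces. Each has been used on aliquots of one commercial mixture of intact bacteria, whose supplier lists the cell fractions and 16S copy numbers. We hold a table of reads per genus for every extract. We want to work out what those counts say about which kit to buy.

A taxon with cell fraction f and copy number c should contribute the share e = fc / Σfc.

Its reads also depend on kit recovery k, downstream efficiency p, and any effect m of that particular cell preparation. A simple model for the observed share is therefore o = ekpm / Σekpm.

A matching DNA standard reveals relative p. One cell mock then reveals only the product km, so a kit with poor recovery can win by cancelling a large m. This can matter greatly: ATCC's 20-strain cells can give roughly fivefold excess Bacillus. A rise from 6% to 30% also multiplies the remaining shares by 70/94.

Distinguishing k from m requires varying both. Extract two suppliers' mocks in duplicate with every kit, and calculate o/e by genus, allowing roughly threefold error. Failure that follows one kit across both mocks implicates k. Severe distortion common to all kits in just one mock implicates m. Report that mock, and rank on the other using Bray-Curtis dissimilarity, ½Σ|o − e|.

Such product effects are sparsely documented and unexplained, so check with qPCR and another lot.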